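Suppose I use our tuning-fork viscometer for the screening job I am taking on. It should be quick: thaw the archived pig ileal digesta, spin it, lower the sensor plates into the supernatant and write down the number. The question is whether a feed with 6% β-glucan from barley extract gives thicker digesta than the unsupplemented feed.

One dip could mislead me. At a fixed shear rate, thawed ileal supernatant from pigs on this extract looks much like the control, but is several to nearly a hundred times thicker when both have been heated. A vibrating sensor may give different ratios, but it faces the same sample problem. I will read both groups at 20°C, heat all the supernatants for 10 minutes at 80°C, cool them to 20°C and dip again. I will compare heated with heated and hand over the before and after values together.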